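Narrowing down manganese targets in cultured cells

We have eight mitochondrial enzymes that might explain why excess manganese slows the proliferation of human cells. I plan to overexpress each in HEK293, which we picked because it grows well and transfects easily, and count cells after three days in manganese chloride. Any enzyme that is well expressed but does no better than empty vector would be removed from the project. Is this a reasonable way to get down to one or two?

It is a reasonable way to find leads, but I would not remove anything on that evidence. A real target can fail to protect a particular host. In budding yeast, extra ferredoxin protects BY4741 from copper and does nothing detectable for W303. The rescue depends on BY4741's defective Hap1 transcription factor, and restoring HAP1 suppresses it. Even so, weakening ferredoxin makes W303 copper sensitive. My own hunch is that the Hap1 defect leaves mitochondria frailer, so that an attack on them shows more readily.

Applying this to manganese in human cells is an extrapolation, so I would compare hosts without betting on which will respond.

1. Add a second line of unrelated origin. Don't deliberately disable its antioxidant defenses to make it more responsive. In BY4741, losing the methionine sulfoxide reductases abolishes rescue, and losing SOD2 makes extra ferredoxin harmful in copper.

2. Run a manganese dose series on each line's empty-vector control, and choose a dose that slows proliferation moderately. The lines may need different concentrations.

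3. Test every candidate against empty vector in both lines, with independent replicates and expression checks. Divide each treated count by the untreated count for the same construct, and compare those ratios within each line.

4. Partly reduce each candidate's function in HEK293, using a weak allele or a verified partial knockdown that still permits reasonable growth. Challenge those cells and matched controls with a dose that barely affects the controls. Added sensitivity keeps the enzyme in contention even if extra copies never help.

5. For anything that rescues or sensitizes, measure damage to the protein after exposure, such as loss of its cofactor or of activity per unit of enzyme. Growth alone cannot identify the target, because pathway neighbors can rescue as well.

Thaw a second line, order the knockdown reagents, and keep all eight enzymes until each has had both tests.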